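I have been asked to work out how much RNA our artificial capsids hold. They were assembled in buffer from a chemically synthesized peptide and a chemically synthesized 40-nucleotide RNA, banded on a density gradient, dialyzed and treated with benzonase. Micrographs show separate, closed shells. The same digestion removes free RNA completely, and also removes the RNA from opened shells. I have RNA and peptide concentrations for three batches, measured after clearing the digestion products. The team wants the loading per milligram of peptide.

Can I count the surviving RNA as cargo? That reading goes wrong when particles are purified from cells, because cellular RNA can reach the same band and withstand nuclease with no capsid present. With nearly empty shells it can make up most of the signal, and I would need the same gradient position from identically processed, capsid-free cells for comparison.

Both of our ingredients came from chemical synthesis, however. Nothing in the tube could have supplied ribosomes or other cellular complexes, and a mock culture would correspond to no step in the preparation. The digestions already show that protection requires intact shells, and the micrographs give me no reason to suspect aggregates.

I will do the ordinary calculation. For each batch, I will correct for dilution and divide RNA in micrograms per milliliter by peptide in milligrams per milliliter. Then I will report the mean and standard deviation of the three values as encapsulated RNA per milligram of peptide, noting that individual shells may hold more or less than the average.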